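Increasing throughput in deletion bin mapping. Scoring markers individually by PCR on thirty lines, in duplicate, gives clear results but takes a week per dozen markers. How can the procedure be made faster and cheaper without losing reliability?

The biggest saving comes from testing each marker on fewer lines and replacing routine duplicates with an internal control. A two-stage screen can cut sixty reactions per marker to about fifteen or twenty.

- Use your existing scores to order the lines and choose screening lines with cleanly nested patterns. Published breakpoints can be out of order, and an occasional line retains a hidden distal fragment that makes distal markers look proximal.
- Start with five or six lines whose breakpoints divide the region evenly, plus the normal parent, a line lacking the whole chromosome or arm, and water. Then test only the lines within the indicated interval. If a reference assembly predicts the position, go straight to the lines flanking that bin. Either way, check that two less deleted lines, where available, also retain the marker, unless dense genotyping has verified the positive flanking line.
- Include a control amplicon of a different size from an unaffected chromosome in every reaction, so that failed PCR cannot pass for a deletion. Keep its primers dilute to limit competition.
- Repeat only the two lines defining each bin, plus any result that breaks the nested pattern.
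- Normalize DNA to about 20 ng/µL in a master plate, dispense batches of PCR plates with a multichannel pipette, and freeze them. Use 10 µL reactions with a mix that loads directly onto gels.
- Use one touchdown programme, such as 65 to 55°C over ten cycles followed by 25 at 55°C, so that markers can share plates. Run gels with several rows of multichannel-compatible combs.

Multiplexing three or four markers pays when they will be reused, but optimization often takes longer than it saves for a single placement. If electrophoresis is the bottleneck, pool products of different sizes after PCR, or score melting curves on a real-time machine. Capillary separation with fluorescent tailed primers is better when related copies give similar bands.

For many hundreds of loci, consider genotyping the thirty lines once on a SNP array or by low-coverage sequencing. With the breakpoints located on a reference, most markers can be binned from sequence alone, leaving PCR for those near boundaries.

Before switching, run a dozen previously mapped markers blind through the new procedure, and keep the full panel for any that give contradictory results.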